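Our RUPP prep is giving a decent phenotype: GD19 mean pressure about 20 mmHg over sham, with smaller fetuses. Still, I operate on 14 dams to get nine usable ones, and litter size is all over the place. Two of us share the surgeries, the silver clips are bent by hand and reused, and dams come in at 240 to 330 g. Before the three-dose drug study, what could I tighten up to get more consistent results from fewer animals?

I'd start with the clips and the weight range, because together they set how severe the constriction is. The standard clip nearly occludes the aorta on placement, so there is little margin for error. Losing five of 14 isn't unusual for RUPP, and some litter variation is inherent, but the same gap restricts a 330 g dam differently from a 240 g one.

Buy or make a single batch of clips and check each with feeler gauges before every use, at 0.203 mm for the aorta and 0.100 mm for the ovarian arcades. Discard any with jaws that aren't parallel, or go to single use. Order first-pregnancy dams of one age from one supplier, aiming for a window of about 30 g at surgery, and confirm which day the supplier calls day zero.

Next, sort your past losses by cause, surgeon and weight. Paralysis or total resorption in heavier dams suggests excessive constriction, normal pressures suggest loose or slipped clips, and losses clustered with one person suggest technique. Operate together on a few dams to agree on clip position, uterine handling and anesthesia time, and standardize warming, fluids and analgesia. If you still differ, have one person place all the clips.

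Count implantations in each horn at surgery, set a minimum beforehand, such as eight in total, and report survival as a fraction of that count. This separates starting litter size from fetal loss at no extra cost. Confirm clip position at necropsy, too.

For the drug study, randomize after surgery within surgeon and batch, measure pressure blind at a fixed time, and treat the dam as the unit. Fix exclusions in advance and report them by group, without dropping dams for low pressure or hiding resorption that the drug might affect. A dose trend test against one shared vehicle group needs fewer animals than separate comparisons.

Try the changes on six to eight dams first. If paralysis remains the main loss, consider selective RUPP, which spares the aorta but still loses many fetuses. If paralysis or total resorption persists, you could also pilot a wider aortic gap, calibrated with a flow probe. About 0.43 mm is a rough starting point for a 35 to 40% acute flow reduction, but the hypertension may weaken. With either change, you'd have to re-establish your phenotype.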